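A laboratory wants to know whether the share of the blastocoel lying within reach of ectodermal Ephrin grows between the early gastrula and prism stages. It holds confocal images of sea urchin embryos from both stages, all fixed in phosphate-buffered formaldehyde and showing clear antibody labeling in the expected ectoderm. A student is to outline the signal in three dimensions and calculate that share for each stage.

**1. Why can these images not supply the answer, even though both stages were treated alike?**

Ordinary formaldehyde, like methanol, fails to retain cytonemes, the basal filaments that carry most Ephrin signal up to 15 µm into the cavity. Cell bodies remain labeled, disguising the loss. Any change in the filaments' reach is therefore missing from the comparison.

**2. How should replacement samples be prepared?**

Both stages need 20 minutes in PEM fixative, which stabilizes the cytoskeleton. A reasonable first formulation is fresh 4% formaldehyde with 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ (pH 6.8). Withdraw the calcium-rich seawater, apply at least 20 volumes at room temperature, then wash gently, block and stain. Image at least 15 µm inward from the basal surface.

**3. What must be checked before calculating the shares?**

The formulation comes from general practice, so phalloidin should confirm preserved filaments and an uncollapsed blastocoel at each stage. If one stage seems to lack filaments, live imaging with membrane GFP can distinguish true absence from poor preservation.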